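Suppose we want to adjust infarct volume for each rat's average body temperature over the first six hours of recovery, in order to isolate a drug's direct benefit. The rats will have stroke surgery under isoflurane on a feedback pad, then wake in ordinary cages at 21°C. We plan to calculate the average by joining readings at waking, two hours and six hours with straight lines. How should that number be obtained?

Write core temperature as T(t) = L(t) − d(t), where L joins the planned readings and d is the shortfall below those lines. The true six-hour mean is then mean(L) − A/6, where A is the area under d in degree-hours.

At every reading d is zero, so those readings reveal nothing about A. Yet rats warmed during surgery can cool by 2–3°C within about an hour of waking in unwarmed cages at 21°C, even on vehicle. For illustration, a triangular dip 3°C deep and two hours wide gives A = ½ × 3 × 2 = 3, so the mean is overstated by 0.5°C. Cooling protects the brain, so any group difference in A could pass for direct benefit.

The dip is known in hypertensive rats without stroke. It is a risk here, and since the influence of stroke isn't established, we cannot assume that fever cancels it.

We should therefore limit the cooling and measure what remains. House rats singly, half over a 37°C mat, for six hours, and log core temperature every five minutes from waking. Adjust the warming if any fall below about 36°C or exceed about 38.5°C, and calculate the mean from the full trace.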